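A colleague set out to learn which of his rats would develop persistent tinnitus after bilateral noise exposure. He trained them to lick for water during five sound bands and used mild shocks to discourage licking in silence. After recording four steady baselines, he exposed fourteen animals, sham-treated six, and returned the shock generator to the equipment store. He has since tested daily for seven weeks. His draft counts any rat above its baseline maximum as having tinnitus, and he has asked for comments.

The main flaw is that the baseline was measured with shock and the follow-up without it. Unpunished rats lose their suppression, and shams can exceed the cutoff as early as the first test. He should apply his rule to his own shams to see this. Substituting their range as the cutoff is no dependable rescue, because that approach suits only two or three widely spaced sessions and separation narrows with repetition.

For the repeat, the generator should stay connected, with identical settings before and after exposure in both groups. Each rat gets the smallest one-second shock that interrupts spout contact. The first two seconds of silence are exempt, at most half of silent licks are punished, and shocks are limited to two per preceding band and ten per session. This is enough to maintain suppression, yet tinnitus-like licking can persist.

He can then call a rat positive when at least one band stays above baseline through weeks five to seven, provided shams hold steady, sound-trial licking is unchanged, and positive and negative rats hear similarly. The draft should acknowledge that remission under shock might reflect relearning.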